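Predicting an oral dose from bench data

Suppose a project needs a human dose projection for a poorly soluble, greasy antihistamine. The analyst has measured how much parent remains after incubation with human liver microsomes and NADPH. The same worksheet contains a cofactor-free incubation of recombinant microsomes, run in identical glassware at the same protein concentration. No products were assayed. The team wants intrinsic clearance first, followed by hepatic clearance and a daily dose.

These data cannot support even a rough dose. Hydrophobic compounds disappear without being metabolized, and this loss can vary between preparations by tens of percentage points despite matched conditions. All the turnover calculated against the recombinant control might be false. State the percentage recovered and leave metabolism undetermined.

How often preparations differ is poorly documented, so test yours. Repeat the liver incubation with and without NADPH, sampling early. Calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Derive clearance only when depletion clearly exceeds reproducible background loss.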